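Fluorescent reporters are meant to show whether a yeast cell can answer two signals at once. When the signals are mating pheromone and concentrated sorbitol, however, many cells die, for unknown reasons. The dead stop making reporters and can glow red, so they seem to have chosen just one response.

Hydroxyurea is meant to pause stem-cell division in liver flukes, so that stem-cell genes dip and then recover. After long, strong treatment, division remains low days into washout, perhaps through cell death. Genuine stem-cell genes could then fail the test.

In each case, harm done by the treatment gets interpreted as biology.

Exercise

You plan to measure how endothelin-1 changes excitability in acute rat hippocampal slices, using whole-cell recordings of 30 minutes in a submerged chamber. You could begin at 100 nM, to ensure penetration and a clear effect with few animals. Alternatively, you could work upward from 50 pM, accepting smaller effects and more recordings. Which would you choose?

Solution

The first option exposes an entire tissue to a dose of untested tolerability. If the tissue stops supporting the measurement, lost function will be scored as regulation. A quiet neuron would be as ambiguous as a red yeast cell or a missing fluke transcript.

The vulnerable component here is likely to be the vasculature. In mouse amygdala slices, endothelin-1 at 1 nM or above constricts vessels, destabilizes recordings and abolishes spikes. Rat hippocampus also has vessels, so suspect exaggerated inhibition. A viability stain, useful in yeast, would not settle this, because the disturbance probably comes from movement and need not involve death.

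Choose the ascending series, and let the vessels set its ceiling. Add 25, 50 or 100 µL of 100 nM stock to 50 mL of bath for 50, 100 or 200 pM, using a fresh slice each time. Image a large vessel before and during application. In amygdala, 200 pM permits long recordings with partly reduced firing, but both the threshold and the neuronal response may differ here. Keep the highest dose that causes no narrowing or drift and holds series resistance within 15% of baseline for 30 minutes.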